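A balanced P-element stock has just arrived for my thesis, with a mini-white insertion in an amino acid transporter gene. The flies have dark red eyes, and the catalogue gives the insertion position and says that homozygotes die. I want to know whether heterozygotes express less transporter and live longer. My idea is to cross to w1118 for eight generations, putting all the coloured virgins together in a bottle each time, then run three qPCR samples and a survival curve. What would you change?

The main change is to keep different eye shades apart and genotype each before choosing a line. The catalogue records the known insertion, but the chromosome may carry another. The balancer holds them together, and a dark insertion can conceal a pale one until they recombine apart in your females. Pooling would then mix genotypes, and taking only the reddest flies could eliminate your allele. Dead homozygotes would not reveal the mistake, because both derivatives can be lethal.

1. Before crossing, set up a PCR between the end of the element and the neighbouring transporter sequence. Add one reaction within the element and one for an unrelated genomic locus. The new stock should give all three products, and w1118 only the last.
2. Backcross through virgin females. At each generation, examine daughters of the same age side by side, since pigment deepens with age.
3. Whenever you see more than one shade, start separate single-female vials from each, including the faintest.
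4. Let those females breed, then genotype them. Keep junction-positive families as your mutant. Families with the internal product but no junction carry something else, and one is worth saving as a control. If none has the junction, return to the original stock.
5. A positive female might have both insertions. Keep crossing until all pigmented offspring of a given age and sex match, then confirm the junction again.
6. Increase the qPCR to about six biological replicates per group. Heterozygotes may retain around three quarters of normal mRNA, and −log2(0.75) is only about 0.4 cycles. A wrong line can even exceed wild type, so altered expression cannot replace genotyping.
7. Measure survival against white-eyed siblings from the same crosses.

Evidence on this problem is limited, and your stock may be fine or its darker line correct. Uniform colour can also hide tightly linked or similar-looking insertions, which you can check by measuring copy number or mapping the insertions.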